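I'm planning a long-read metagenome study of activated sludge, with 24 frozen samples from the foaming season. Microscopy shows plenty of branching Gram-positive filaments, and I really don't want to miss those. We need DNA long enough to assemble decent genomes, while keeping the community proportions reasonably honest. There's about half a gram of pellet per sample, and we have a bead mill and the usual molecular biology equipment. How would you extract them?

I'd combine enzymes with brief bead beating, since those filaments are probably mycolic acid producers that gentle lysis misses.

1. Pilot on spare sludge, using 100 mg portions to preserve material.
2. Treat with 10 mg/mL lysozyme plus mutanolysin for 30 to 60 minutes at 37 °C.
3. Extract with PowerSoil Pro, comparing 20, 40 and 80 seconds at about 4 m/s, cooling between bursts.
4. Choose the gentlest setting where Gordonia and Mycobacterium group abundance, by qPCR or 16S sequencing, matches a thoroughly beaten reference. Aim for fragments around 10 kb.
5. Process all 24 identically with a blank, then clean up with 0.6× magnetic beads.

Avoid aggressive size selection, which skews proportions. If length and recovery conflict, assemble from gentle extracts and estimate abundance from short reads of thoroughly beaten ones. If gentle extracts miss the filaments, pilot Zymolyase with mixed detergents and DTT, which can release long DNA from their relative Corynebacterium glutamicum, possibly through the preparation's protease. It's unproven in sludge, so check recovery against your beaten reference.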